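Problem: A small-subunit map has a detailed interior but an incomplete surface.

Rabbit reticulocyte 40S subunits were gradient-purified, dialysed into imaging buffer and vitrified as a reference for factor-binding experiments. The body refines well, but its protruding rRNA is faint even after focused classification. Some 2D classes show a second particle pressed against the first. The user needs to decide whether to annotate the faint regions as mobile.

Possible cause: Dialysis removed the gradient sucrose. Isolated subunits can then stick together and lose order at their edges while the interior stays sharp. Continuous carbon does not guarantee protection, and classification cannot restore structure lost before freezing.

Remedy: Start again from gradient fractions and keep about 12% sucrose during concentration. Dilute once, sixfold, using buffer whose sucrose percentage is (72 − pool percentage)/5. A 17% pool, for example, needs an 11% diluent. Ultrafilter to roughly 2 µM, omitting dialysis and washes. At the plunger, make a tenfold dilution in buffer without sucrose, so that about 1.2% reaches the grid.

Check: Look for fewer touching particles. Then view both reconstructions at around 6 Å, using equally sized particle sets. Restored protrusions indicate that handling caused their loss. Withhold the mobility annotation until this check is done, although some regions will probably prove mobile in either preparation.

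Limits: The evidence is sparse and concerns human 60S. For rabbit 40S, test several nearby sucrose levels and choose one that gives dispersed particles with usable contrast.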